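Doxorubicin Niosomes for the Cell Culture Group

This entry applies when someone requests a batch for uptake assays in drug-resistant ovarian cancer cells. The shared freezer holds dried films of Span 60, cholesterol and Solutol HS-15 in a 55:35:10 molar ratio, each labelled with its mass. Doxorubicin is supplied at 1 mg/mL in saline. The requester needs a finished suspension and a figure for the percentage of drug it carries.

1. Hydrate a film in 120 mM ammonium sulfate, then sonicate and extrude. Sizing later could spill the cargo.
2. Replace the outside solution with 0.1 M Tris, pH 9.0, shortly before loading. PBS roughly halves entrapment, probably because less drug is in its neutral, membrane-crossing form.
3. **Let the vesicles reach room temperature, and do not use the 60 °C liposome bath for loading.** Heat lowers the yield, apparently by collapsing the gradient. Replication is limited, so compare both temperatures on your first batch.
4. Add 100 µL of drug per 900 µL of vesicles and shield from light. Test at 15, 30 and 60 minutes to locate the maximum.
5. At each time, save some suspension and centrifuge the rest at 4 °C. Dilute both equally in 1:1 isopropanol and Tris to release the drug, and quantify at 482 nm. Record 100 × (total − supernatant)/total.
6. Process Tris-filled vesicles and vesicle-free drug alongside, and check total drug before and after. Much uptake needs no gradient, and alkali can precipitate or degrade doxorubicin.
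7. Remove free drug before handover, since it may make up a third or more of the dose.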